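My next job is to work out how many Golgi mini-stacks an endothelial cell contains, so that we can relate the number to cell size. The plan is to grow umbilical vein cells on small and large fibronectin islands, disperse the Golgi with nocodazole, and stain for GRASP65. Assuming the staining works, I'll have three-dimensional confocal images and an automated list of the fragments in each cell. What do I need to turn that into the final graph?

The graph needs absolute stack numbers, and my list will only count fragments. In cultured endothelial cells, nocodazole can leave two mini-stacks together in one fragment, so equating fragments with stacks would give too few stacks and too much GRASP65 in each. Findings vary between labs, and the true paired share is unknown, so I have to look at our own cells.

For both island sizes, I'll plot every fragment's length against its integrated signal, with beads to show the blur. If a second cluster sits at roughly double both values, I'll examine a subset by super-resolution, because some may just be big singles.

With pairs confirmed, I'll try summing max(1, round(L/l)) over each cell's fragments, where L is fragment length and l is the single-stack length calibrated here. That count has no established accuracy, so I'll vary l and the threshold, cross-check the signal per stack against single-sized fragments, and state my pair fraction.

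If the plot is a continuous smear, or I can't confirm what the fragments are, the axis will read "Golgi objects per cell."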